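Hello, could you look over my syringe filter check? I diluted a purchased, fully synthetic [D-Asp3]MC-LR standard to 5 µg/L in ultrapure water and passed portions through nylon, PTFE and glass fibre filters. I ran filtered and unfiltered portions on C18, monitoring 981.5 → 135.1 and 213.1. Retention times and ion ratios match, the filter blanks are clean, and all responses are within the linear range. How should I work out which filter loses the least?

Your existing transitions will do the job. They can read high in extracts dominated by MC-LR, where accompanying isomers lacking an Adda backbone methyl may coelute and give the same fragments. Your solutions contain only a synthetic standard in pure water, so there is no source of those isomers.

Convert the 135.1 areas to concentrations and keep 213.1 as the qualifier. For each filter, calculate recovery as 100 × filtered concentration/unfiltered concentration. Use replicates with matching volumes, vials and solvent, then choose the filter that is most consistently close to 100%.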